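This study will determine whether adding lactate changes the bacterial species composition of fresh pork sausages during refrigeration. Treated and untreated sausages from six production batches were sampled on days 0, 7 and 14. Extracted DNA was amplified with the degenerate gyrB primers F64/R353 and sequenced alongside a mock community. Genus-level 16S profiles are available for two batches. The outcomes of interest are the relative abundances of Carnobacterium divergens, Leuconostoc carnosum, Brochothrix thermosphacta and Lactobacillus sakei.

The primary measure will be a species' combined gyrB and parE reads divided by all reads of either gene in the sample, with no correction for having two targets. These primers amplify both genes, and parE typically provides 60–95% of reads from the first three species but only about 30% from L. sakei. Restricting the analysis to gyrB would reduce those three severalfold and exaggerate L. sakei and any Proteobacteria.

Sequences will be assigned against one labelled reference containing both amplicon regions from several genomes per species. Thresholds will reflect the divergence within and between species in that reference.

For quality control, we will tabulate each species' parE fraction by sample and review large departures for low depth or misclassification. Any lineage counts will treat the genes separately.

Pooled values will be checked against the mock community and, after aggregation to genus, against the 16S profiles. Treatments will then be compared within batch and day. Estimates will be reported as semiquantitative, and any conclusion that Brochothrix or Leuconostoc is scarce will require qPCR confirmation.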